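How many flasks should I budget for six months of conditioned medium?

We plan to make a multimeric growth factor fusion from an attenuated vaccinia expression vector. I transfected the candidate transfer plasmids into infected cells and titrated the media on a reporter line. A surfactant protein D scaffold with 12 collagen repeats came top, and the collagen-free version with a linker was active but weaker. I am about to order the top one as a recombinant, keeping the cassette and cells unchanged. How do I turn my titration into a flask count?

Order the collagen-free linker version as a recombinant too, and hold the flask budget until you have medium from both viruses.

Your titration describes expression from plasmids. A collagen-containing fusion can lead that screen and then be secreted so poorly from the viral genome that the collagen-free one clearly beats it, even with identical cassettes and cells. You could be budgeting for the wrong construct at the wrong yield. Support for this is narrow, being limited to one partner in the Copenhagen strain, and there is no correction factor to apply.

Once both stocks are sequenced and titred, run parallel infections in your production flasks with the same multiplicity and harvest time. Titrate the media beside your saved screen samples, and call the dilution factor giving a fixed, unsaturated response your units per mL. A reducing blot against a shared epitope will show whether weak activity reflects low yield. Repeat, take the consistently stronger recombinant, and check that it grows like empty vector. Then use its value:

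Flasks = total units needed ÷ (units per mL × mL harvested per flask).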